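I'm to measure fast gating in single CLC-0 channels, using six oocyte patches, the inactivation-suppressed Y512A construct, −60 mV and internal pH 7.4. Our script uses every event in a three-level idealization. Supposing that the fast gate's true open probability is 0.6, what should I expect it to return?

I'd be treating a point mutation as complete removal. Partial loss is common, and the residue gets blamed on something else. The old Draper "null" in flies retains some receptor, which probably explains the neuron pruning that seemed to need a second one.

My residue would be slow-gate closures, booked as fast ones. If they take 10% of the time, I'll get 0.54, with opening about 20% too slow and closing barely changed.

Y512A does keep inactivating here, around once a second, and I won't reliably spot closures under 200 ms. I'll fit the fast zero-current time constant and cut events beyond five times that, roughly 50 ms, with their transitions. Then I'll check that the three occupancies are binomial.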